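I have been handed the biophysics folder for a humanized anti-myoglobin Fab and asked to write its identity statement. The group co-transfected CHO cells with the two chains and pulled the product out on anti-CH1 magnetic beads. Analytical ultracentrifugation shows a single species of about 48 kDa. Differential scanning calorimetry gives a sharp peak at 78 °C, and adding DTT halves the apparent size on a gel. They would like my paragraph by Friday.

Which of these results actually requires a light chain? I cannot find one. The beads recognize CH1, and two Fd chains (VH-CH1) would sediment much like one Fd joined to a light chain. I would normally trust BiP to hold back lone Fd, but certain humanized sequences get out as disulfide-linked homodimers, even in a co-transfection. Those are about as heat-stable as Fab, so the calorimeter cannot settle it either.

I need a mass accurate enough to name the partners. I will add up the sequences for Fd–light, Fd–Fd and light–light, take off 2 Da for each disulfide, account for modifications, and submit an unreduced aliquot for intact LC-MS. Reducing it would destroy the pairing information.

I will also request an Fd-only transfection, purified on the same beads. Plenty of clean dimer would show susceptibility and give me a standard, although it would not tell me how much is in their tube.

This sequence may well be fine. For now, my paragraph will say that the data fit Fab, Fd homodimer or both.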